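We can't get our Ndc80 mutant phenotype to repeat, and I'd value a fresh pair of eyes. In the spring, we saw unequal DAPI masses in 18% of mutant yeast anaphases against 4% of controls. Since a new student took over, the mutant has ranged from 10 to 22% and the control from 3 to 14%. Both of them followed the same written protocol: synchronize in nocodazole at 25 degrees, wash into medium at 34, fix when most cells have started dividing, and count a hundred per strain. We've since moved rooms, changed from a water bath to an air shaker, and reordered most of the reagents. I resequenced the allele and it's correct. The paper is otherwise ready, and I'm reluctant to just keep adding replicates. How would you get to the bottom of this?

I suspect the temperature shift first, compounded by nocodazole recovery and a subjective fixation time. A control reaching 14% says the assay itself is varying, so more replicates won't help yet.

1. Air warms cultures much more slowly than water, so a temperature-sensitive mutant may attach its chromosomes before losing function. Put a thermometer in a dummy flask during a mock release, and return to the water bath with prewarmed washes and flasks.
2. Nocodazole recovery itself causes missegregation, and explains the noisy control better than slow warming does. Even after washout, wild-type cells can slip into anaphase before every kinetochore has reattached. The earliest to divide may be the least well attached, so check whether your control's error rate changes with fixation time. A new lot or different washing could alter both arrest and release. Use fresh aliquots, typically at 15 µg/ml, confirm about 90% large-budded cells with collapsed spindles, and wash by filtration.
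3. "Most cells have started dividing" means different things to different people, and early anaphase masses can look unequal. Fix every 15 minutes and score only fully separated masses against a written threshold.
4. Counting a hundred cells is noisy. A true 16% will give roughly 9 to 23%, which covers your entire mutant range. Count 300 anaphases per strain.

Start by having the student and a second scorer read coded spring and recent images, if you have them. Disagreement on the same images points to scoring, while agreement that the batches differ points to the cultures. Then split one arrested culture of each strain, fresh from the freezer, between bath and shaker, and watch the protocol being done. Only chase the other reagents if that fails.

For the paper, I'd remove nocodazole unless recovery is your claim. Arrest MATa cells in alpha factor at 25 degrees, shift to 34 for the last 30 minutes, and release at 34, ideally scoring a GFP-marked centromere. Commit to three blinded experiments and report them all. If the difference appears only after nocodazole, the mutant may reattach poorly or slip more readily, and the paper should say so.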